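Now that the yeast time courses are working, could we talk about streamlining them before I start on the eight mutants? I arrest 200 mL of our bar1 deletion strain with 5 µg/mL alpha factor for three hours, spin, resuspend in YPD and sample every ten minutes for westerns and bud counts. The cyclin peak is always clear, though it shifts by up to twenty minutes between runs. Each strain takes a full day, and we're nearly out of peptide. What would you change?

I'd cut the alpha factor a hundredfold, to 50 ng/mL. Your dose is the usual one for BAR1 strains, which degrade the peptide. Yours can't, so carryover after a single spin probably explains the shifting peak too.

First try 25, 50 and 100 ng/mL on 5 mL cultures at an OD600 of about 0.2, and take the lowest dose that holds at least 95% of cells unbudded. Two to two and a half hours at 30°C is usually enough, though slow mutants may need longer. Check that all eight are MATa and carry the bar1 deletion.

For release, wash twice in warm YPD, or filter and rinse, then move the cells to a clean flask. Start the clock at the first wash. If timing still wanders, add 50 µg/mL Pronase to the release medium to destroy leftover peptide.

You can probably drop to 60 mL as well, which covers thirteen 4 mL samples plus bud counts. Put western samples straight into cold TCA, and fix cells in formaldehyde to count another day. At that scale, one old run's peptide covers over 300 cultures.

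Then run two or three mutants plus the parent each day, staggered by two minutes. Plot cyclin against budding as well as time, so you can tell a slow release from altered cyclin regulation.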